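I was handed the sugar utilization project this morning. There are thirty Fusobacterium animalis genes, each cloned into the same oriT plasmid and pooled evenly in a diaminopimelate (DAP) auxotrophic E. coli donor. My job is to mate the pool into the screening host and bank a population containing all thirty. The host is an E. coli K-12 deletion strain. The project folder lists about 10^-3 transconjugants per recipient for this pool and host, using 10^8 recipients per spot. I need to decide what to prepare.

Coverage of a pool depends on the number of independent transconjugants, which is recipient number multiplied by efficiency. For a 95% chance of recovering k equally abundant constructs, I need about k × ln(20k). With thirty, that comes to roughly 190.

That would be demanding if I were mating into F. animalis, where untreated efficiency is only 10^-8 to 10^-7. I would then grow billions of recipients and try giving them 15 minutes in 12% ethanol, with a wash before mixing. But only the inserts come from that organism. The cells receiving them are K-12, and one ordinary spot should give about 100,000 transconjugants, around five hundred times my requirement. I have no reason to stress the cells or enlarge the cultures.

I will wash both partners, mix them untreated and mate them on agar containing DAP. Then I will select on DAP-free plates with the plasmid's antibiotic, counting a dilution series to confirm the yield. I will pool several thousand colonies, check by sequencing that all thirty inserts are present, and freeze aliquots.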